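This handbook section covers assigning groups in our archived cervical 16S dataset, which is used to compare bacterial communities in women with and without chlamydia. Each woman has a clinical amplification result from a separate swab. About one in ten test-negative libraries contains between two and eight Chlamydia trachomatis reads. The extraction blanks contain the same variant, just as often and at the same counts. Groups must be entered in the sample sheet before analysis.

1. Compare the test-negative libraries with the blanks first. Reads can expose infections that a diagnostic swab missed, particularly when infection is common and blanks are clean. Here, tubes holding no patient material give the same signal, so the reads are no evidence of infection.
2. Apply the usual background filter and record it, because contamination accounts for these counts.
3. Enter the clinical results as the groups. Nothing in the negative libraries exceeds background, so these reads give no reason to retest or relabel anyone.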